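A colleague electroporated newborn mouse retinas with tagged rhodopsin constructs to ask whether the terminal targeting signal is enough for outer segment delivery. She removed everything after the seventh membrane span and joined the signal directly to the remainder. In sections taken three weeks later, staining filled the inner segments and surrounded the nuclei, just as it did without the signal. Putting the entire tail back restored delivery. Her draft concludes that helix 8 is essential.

That conclusion is premature. Her cut also removed the flanking lysine thought to seat helix seven, and the complete tail restores both features together. Leaving the endoplasmic reticulum may require the lysine and the signal. She should compare the bare truncation with versions carrying the lysine alone, the signal alone, and both, all lacking helix 8. Rescue only with both would suggest that the junction masked a working signal, although it would not prove specific targeting. Rescue may be partial. Until then, the draft should call the result inconclusive and mention the missing lysine.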